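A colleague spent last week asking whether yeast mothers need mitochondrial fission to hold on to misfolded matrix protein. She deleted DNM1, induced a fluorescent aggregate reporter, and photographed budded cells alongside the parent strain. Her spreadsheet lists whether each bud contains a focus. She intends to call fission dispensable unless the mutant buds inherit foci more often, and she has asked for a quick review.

Her mutant still fuses its mitochondria, so it will form nets. These concentrate aggregates and can keep them in the mother, hiding or even reversing the defect she is looking for. She should delete FZO1 in her dnm1Δ strain, confirm that it is tubular, and compare its clustering and bud inheritance with wild type. Adding dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, will probe residual clustering through the matrix. Slower clustering and greater inheritance would implicate fission and fusion together. Her single knockout should serve only as a morphology control.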